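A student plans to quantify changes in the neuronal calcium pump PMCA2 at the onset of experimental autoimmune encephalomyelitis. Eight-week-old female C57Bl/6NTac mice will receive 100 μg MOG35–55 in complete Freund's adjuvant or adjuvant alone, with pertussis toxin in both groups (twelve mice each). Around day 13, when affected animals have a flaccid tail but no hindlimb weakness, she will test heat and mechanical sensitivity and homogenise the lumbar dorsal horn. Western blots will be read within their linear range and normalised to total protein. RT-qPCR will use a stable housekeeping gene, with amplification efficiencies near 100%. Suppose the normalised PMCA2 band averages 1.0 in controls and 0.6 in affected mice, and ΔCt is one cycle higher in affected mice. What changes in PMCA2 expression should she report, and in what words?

The arithmetic is straightforward. A normalised band of 0.6 against 1.0 is 40% less protein. With efficiencies near 100% and a stable reference gene, a ΔCt one cycle higher means half as much transcript.

Because she is using a homogenate, it is worth asking whether she could be seeing fewer PMCA2-containing neurons instead of less PMCA2 in each. To explain these numbers alone, roughly 40 to 50% of the contributing neurons would have to disappear from the dorsal horn. That is implausible at onset, in mice with only a flaccid tail. Early lesions in this model are mainly meningeal and in the white matter, and although some synaptic or neuronal injury may have begun, grey matter loss on that scale is not expected.

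Infiltrating cells and oedema could also dilute neuronal material. Water does not affect a measurement normalised to total protein, and added protein would have to increase the total by about two thirds to turn 1.0 into 0.6. That is far more than is likely in dissected dorsal horn at this stage. A neuronal marker on the same blots would be a cheap supporting check, but her conclusion need not wait for it.

She can report reduced expression, in words such as: "At the onset of EAE, PMCA2 protein in the lumbar dorsal horn was approximately 40% lower, and PMCA2 mRNA approximately 50% lower (relative expression 0.5), than in controls given adjuvant and pertussis toxin." The two measurements agree well and are consistent with downregulation at the transcript level, although they do not distinguish reduced transcription from faster mRNA decay. If sensitivity also changes, she should describe that as accompanying the fall in PMCA2, since this design does not test causation.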